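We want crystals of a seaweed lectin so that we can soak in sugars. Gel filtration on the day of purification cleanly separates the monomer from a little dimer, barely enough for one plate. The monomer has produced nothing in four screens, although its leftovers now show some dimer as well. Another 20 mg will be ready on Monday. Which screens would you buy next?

Try your existing screens on the dimer first. Its reappearance suggests slow exchange, and a few cold days may make it the main form. Refrigerate half of Monday's batch at several mg/mL and follow the peak areas daily for three days or more. Repeat gel filtration once the proportions settle, or earlier if the lectin deteriorates. Set matching trays from each pool straight off the column. Keep them unmixed, because crystals may come from just one form and storage can erase that ability. Precedent is slim, so keep testing both.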